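Dear colleague,

A blood analyser's report can suggest that isolating white cells has enriched the monocytes. In fact, handling makes neutrophils release myeloperoxidase, the enzyme by which the machine knows them, and the paler ones are entered as monocytes. One category grows at another's expense without any cell changing type.

Something similar troubles counts of synuclein deposits in mouse brain. Those without the standard phosphorylation marker often occupy dying cells, so insisting on the marker hides deaths. That association is unexplained, but both cases show a label failing in just the cells that something has happened to.

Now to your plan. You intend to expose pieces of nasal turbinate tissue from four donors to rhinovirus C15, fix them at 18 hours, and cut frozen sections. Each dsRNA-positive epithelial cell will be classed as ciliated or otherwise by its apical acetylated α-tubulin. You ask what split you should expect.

You too will be naming cells after an insult, with a leftover category ready to receive any that lose their badge. Infection is your isolation step, tubulin your myeloperoxidase, and “otherwise” your monocyte column. I expect mostly ciliated-lineage cells to be infected, but suspect that your count will understate them and suggest a second target population.

In differentiated airway cultures, ciliated cells can lose apical acetylated α-tubulin within 12 hours of this infection while keeping the transcription factor FOXJ1. Findings differ between labs, and you have intact tissue and a later time, so this needs testing.

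Add FOXJ1 and a nuclear stain, and section mock-treated pieces from every donor. Check that tufted infected cells still carry FOXJ1. If they do, assign identity by FOXJ1 and describe cilia separately, listing apart any cells whose nuclei you cannot trace. Tuft loss caused by infection should show as more tuftless FOXJ1-positive cells than the mocks contain.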